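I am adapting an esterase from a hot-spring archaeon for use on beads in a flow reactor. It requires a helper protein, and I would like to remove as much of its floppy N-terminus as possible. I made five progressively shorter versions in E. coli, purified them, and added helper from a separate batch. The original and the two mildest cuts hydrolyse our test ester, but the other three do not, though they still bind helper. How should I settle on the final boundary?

A pattern like yours can arise in two ways. The deeper cuts may remove something catalysis needs. Alternatively, the helper may shield an aggregation-prone patch, which was exposed in every esterase you made. Longer versions may recruit helper and recover, while shorter ones needed it from the moment of synthesis. They can still bind it afterwards, so your controls cannot distinguish these explanations. Making the short versions together with helper is the decisive test.

1. Put all five versions, and the original, into dual-expression vectors with helper. Tag the esterase at its C-terminus.
2. Capture by that tag and gel filter, rejecting aggregates. Resolve any mixed stoichiometries by ion exchange, checking masses by light scattering if you can.
3. Quantify both components on a calibrated gel. Assay equal esterase concentrations, raising free helper until rates level off, because dilution can separate weak complexes.
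4. Alongside, assay each esterase made alone, with no helper and with saturating helper.
5. Check for host esterases using helper alone and a co-expressed catalytically dead mutant.
6. Divide each initial rate per enzyme by the original's rate from the matching route, and collect substrate curves for everything active.

A cut that works both ways is dispensable in this assay. One that works only after co-expression probably impairs assembly or recovery, and remains a candidate if you manufacture it that way. Failure both ways suggests you have cut too far, provided you obtained soluble, unaggregated complex. If helper does not co-purify, suspect binding or folding.

The support for this rescue is narrow, it may be partial, and the mechanism is inferred. To probe it, slowly heat the esterase with zero to two equivalents of helper while following light scattering. Helper should delay aggregation, whereas an unrelated, heat-stable protein should not. Finally, confirm that your chosen version performs on the beads.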